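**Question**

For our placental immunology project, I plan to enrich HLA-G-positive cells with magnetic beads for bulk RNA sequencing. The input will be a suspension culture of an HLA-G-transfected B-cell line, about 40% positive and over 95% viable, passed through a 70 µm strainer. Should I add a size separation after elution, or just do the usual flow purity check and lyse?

**Best answer**

Dead cells sticking to the beads would be the first worry, but your viability makes that minor.

Defining a sample by one antigen also goes wrong when the starting mixture holds another cell type that gets selected with it. That happens with digested first-trimester villi, where large, weakly HLA-G-positive syncytiotrophoblast fragments accompany extravillous trophoblasts and add their hormone RNA. Those eluates need microscopy and separation by size.

Your input, though, is a single B-cell line. It contains no villous syncytium to break up and no second lineage for the beads to collect, so sizing would only cost cells and time. Take your second option. Keep everything cold, run the column as normal, confirm enrichment on an aliquot by flow cytometry, then wash the remainder and lyse it promptly.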